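A test that demands little gives weak and strong performers the same score. I met this twice in today's reading.

White blood cells readily swallow beads coated with either antibody or complement protein when a pipette delivers them. In free suspension, many complement beads stay outside. Firm, prolonged contact possibly makes up for the poorer coating.

Bees trained on a scent mixture can extend their tongues equally often to every ingredient, until dilution reveals which they learnt best. A strong smell probably triggers even a faint memory. Both tests flatter the weaker candidate.

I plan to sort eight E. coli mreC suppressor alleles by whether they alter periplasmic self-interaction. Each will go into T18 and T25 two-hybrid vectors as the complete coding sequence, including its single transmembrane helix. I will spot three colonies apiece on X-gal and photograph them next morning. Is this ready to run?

My fusions would get help too. The membrane may crowd them together, much as the pipette holds bead against cell, or native partners may bridge them. Neither is proven, but blue colour, like a bee's tongue, can report a full response to something feeble. I could wrongly file every suppressor as leaving self-interaction alone.

I'll make anchorless residues 33–367 my primary construct, tagged at the N-terminus and lacking a signal peptide so that it remains cytoplasmic. Each allele goes in both fusions. Once wild type clearly beats empty vectors, I'll compare the mutants and immunoblot the pale ones. A stable domain that loses signal counts as a defect, however blue its full-length version is.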